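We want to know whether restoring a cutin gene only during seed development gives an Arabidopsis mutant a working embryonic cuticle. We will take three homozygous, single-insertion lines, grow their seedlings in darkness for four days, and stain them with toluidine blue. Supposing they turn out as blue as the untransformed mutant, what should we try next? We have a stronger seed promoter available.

Your repair acts during one period of life, and your test comes in the next. Whenever growth separates the two, a failed test can reflect something that went wrong in between.

Here the interval includes germination and days of elongation without the restored gene. A cutin mutant can have leaky seedlings although its embryos stain like wild type, possibly because rapid expansion strains a weak cuticle. You could therefore discard a successful rescue, or chase an embryonic defect that never existed.

Before recloning, stain dissected embryos of wild type, the mutant and all three lines. Take them when they fill the seed but have not dried. Even wild type only starts excluding dye around mid torpedo, so younger embryos could conceal a rescue. Give uninjured embryos one minute in 0.05% toluidine blue with 0.4% Tween 20, then five water rinses. Look at the untransformed mutant first, since if it matches wild type, this assay offers nothing to rescue. Try the stronger promoter only if both mutant and transgenic embryos leak.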